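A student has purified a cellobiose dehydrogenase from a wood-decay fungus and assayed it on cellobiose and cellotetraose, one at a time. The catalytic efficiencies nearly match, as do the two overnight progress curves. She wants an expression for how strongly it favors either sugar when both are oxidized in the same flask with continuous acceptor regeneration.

Most people would first divide the efficiencies, but separate assays can understate the longer chain's advantage.

Competing sugars share the same free enzyme E, so dA/dt = −kA·E·A and dB/dt = −kB·E·B. Dividing cancels E, and integrating gives kA/kB = ln(1 − fA)/ln(1 − fB), where f = acid/(acid + sugar).

She should therefore mix the sugars equally under her working conditions, quantify both sugars and both acids at several partial conversions, and calculate this ratio. Evidence for a mismatch is limited, and comparing her result with the efficiency ratio tests for it.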